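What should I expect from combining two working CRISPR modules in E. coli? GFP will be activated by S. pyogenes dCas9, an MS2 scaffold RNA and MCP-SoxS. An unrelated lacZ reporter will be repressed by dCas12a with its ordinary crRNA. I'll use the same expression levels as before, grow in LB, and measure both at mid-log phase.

Best answer. Running two modules together raises the question of whether they draw on a common part. If they do, and it is scarce, whichever grabs it better starves the other.

That can happen when both guides use dCas9. A plain sgRNA, even a targetless one, can suppress activation, probably by displacing the MS2 guide. Results differ among labs, so people with that design should check. The remedy there is an MS2 scaffold on both guides, since it still represses downstream of a promoter.

Your repressor uses dCas12a, though. Its crRNA doesn't load into dCas9, and your scaffold RNA doesn't load into dCas12a, so neither guide can take the other's protein. Expect GFP up and lacZ down. Keep the ordinary crRNA, combine the modules and measure as planned.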